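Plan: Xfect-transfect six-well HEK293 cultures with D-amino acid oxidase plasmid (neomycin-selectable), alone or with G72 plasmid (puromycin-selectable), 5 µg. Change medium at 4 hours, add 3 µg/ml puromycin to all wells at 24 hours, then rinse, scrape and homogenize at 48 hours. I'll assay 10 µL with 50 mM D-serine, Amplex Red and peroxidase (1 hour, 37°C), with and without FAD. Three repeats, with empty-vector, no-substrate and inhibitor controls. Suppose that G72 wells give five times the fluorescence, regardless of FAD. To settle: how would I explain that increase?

Before crediting G72 with activating the oxidase, I want to know whether both sets of wells contain comparable cells at harvest. Two plasmids might be more toxic than one, but with similar total DNA and a medium change at four hours, I would expect a modest difference. Extra toxicity would also tend to lower the G72 signal, so it is a poor explanation for a fivefold rise.

The selection is much more serious. Every well receives puromycin, but only the G72 plasmid confers resistance to it. Neomycin resistance offers no protection. At 3 µg/ml, puromycin will inhibit translation in the oxidase-only cells soon after addition, and over 24 hours many will die or detach and be lost in the rinse. Meanwhile, cells carrying G72, most of which also took up the oxidase plasmid, keep growing and making enzyme. Assaying a fixed 10 µL carries that difference straight into the fluorescence.

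Could it reach fivefold? As a rough illustration, retaining a third as many expressing cells, each with 60% as much enzyme, would do it, and those losses are quite plausible. The lack of FAD dependence fits, since added cofactor cannot replace missing protein. No-substrate and inhibitor controls would only confirm that the signal comes from the oxidase. An empty vector would balance selection only if it carried puromycin resistance and was co-transfected with the oxidase, which the plan does not specify.

I would explain the increase most probably as more surviving cells and more oxidase in the puromycin-resistant wells, so it provides no evidence that G72 activates the enzyme. I would repeat without puromycin, or pair the oxidase with the empty puromycin-resistant backbone, keeping oxidase plasmid and total DNA constant. I would then measure initial rates and normalise to oxidase protein by immunoblot, since total protein alone would miss the difference in expression.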